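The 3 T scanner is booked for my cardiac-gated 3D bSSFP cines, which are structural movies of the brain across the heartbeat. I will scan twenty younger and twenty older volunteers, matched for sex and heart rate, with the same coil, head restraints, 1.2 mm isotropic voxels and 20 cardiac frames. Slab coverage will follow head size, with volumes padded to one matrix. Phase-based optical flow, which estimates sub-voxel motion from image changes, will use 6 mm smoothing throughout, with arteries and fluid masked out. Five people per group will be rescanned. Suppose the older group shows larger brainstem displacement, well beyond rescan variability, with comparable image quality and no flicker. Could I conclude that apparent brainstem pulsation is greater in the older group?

Brainstem displacement over a heartbeat is typically 0.1 to 0.2 mm, about a tenth to a sixth of a voxel. For an image feature with a wavelength of four voxels, or 4.8 mm, this produces a phase shift of roughly 0.13 to 0.26 radians. That is far below wrapping, so the estimate should be close to linear in both groups. Comparable image quality and the absence of flicker leave little reason to suspect unequal noise or intensity changes posing as motion.

Head size would matter if it changed the physical scale of the analysis. Here the voxel size, padded matrix and smoothing are all fixed, so the filters span the same number of millimeters in everyone. Padding can create artificial edges, but with ordinary head coverage the brainstem lies centimeters from them, well beyond the 6 mm smoothing.

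Atrophy could expose more of the older brainstem to signal from adjacent fluid. Treating the pons as a cylinder 25 mm across, an outer 3 mm rim makes up about 42 percent of its volume. Shrinking the diameter by a millimeter raises that to 44 percent. Even if the rim appeared to move twice as far as the core, the average would change by only about one percent, and masking fluid and arteries reduces it further. That could hardly explain a difference well beyond rescan variability.

Timing and sampling are similarly reassuring. Twenty frames at 60 beats per minute are 50 ms apart, enough to capture a displacement peak lasting a couple of hundred milliseconds, and matched heart rates make the blurring similar. Twenty people per group give a standard error for the difference of about a third of the between-person standard deviation, so a large separation is unlikely to be chance.

Yes, with the usual between-group test supporting it, that result would justify concluding with good confidence that apparent brainstem pulsation is greater in the older group. The wording matches what is measured, and the scans can proceed unchanged.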